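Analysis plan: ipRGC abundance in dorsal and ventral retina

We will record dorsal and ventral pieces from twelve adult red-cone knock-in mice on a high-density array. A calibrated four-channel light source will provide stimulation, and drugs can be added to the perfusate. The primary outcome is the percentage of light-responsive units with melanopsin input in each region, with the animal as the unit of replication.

Conventional classification counts units that respond under synaptic blockade, but with 10 s steps this omits roughly two in three putative ipRGCs, probably mainly non-M1 types. We will therefore use two classifiers.

The first precedes drug application. Dark-adapted tissue will receive interleaved melanopsin-high and melanopsin-low steps (ten each, 10 s long, 80 s apart), matched for both cone opsins and both transiently saturating rods. Passing requires greater firing to the high spectrum during the final 5 s or subsequent 10 s (p < 0.0025), without an equivalent rise during the initial 0.5 s.

The second uses ten 10 s steps at 460 nm in 80 µM DNQX and 130 µM DL-AP4. Passing requires peak firing above baseline at the same threshold.

The primary outcome will use the union of these sets. Little overlap is expected, so neither will serve to confirm the other.

Because findings differ between laboratories, the analyst must repeat both classifiers on melanopsin-knockout recordings before interpreting regional differences. A yield near the anatomical 5% will not validate individual assignments.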